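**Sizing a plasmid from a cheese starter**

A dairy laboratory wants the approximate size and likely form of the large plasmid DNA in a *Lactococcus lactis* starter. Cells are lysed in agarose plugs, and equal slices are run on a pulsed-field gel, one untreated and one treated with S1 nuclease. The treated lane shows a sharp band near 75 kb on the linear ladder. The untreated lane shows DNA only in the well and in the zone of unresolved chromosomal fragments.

Begin with the untreated lane. When it contains a plasmid band at the same position as the treated lane, two molecules can pass for one. A large circle may stay in the untreated well and then, opened by S1, land on a similarly sized plasmid that migrates in both lanes. Resolving that pattern takes replicon-specific probes on a blot that includes the wells, with a single-cut digest to test apparent linearity.

Here the untreated lane has no plasmid band, so there is nothing in it for an opened circle to be confused with. The ordinary reading applies. A band that appears only after S1 indicates circular DNA that the enzyme has linearized. Because the product is linear, its size can be read by interpolating between the neighboring ladder bands.

The laboratory should report circular plasmid DNA of approximately 75 kb, which answers its question. Two circles of nearly equal size could still share the band, so an exact count, if ever needed, would require a validated assembly.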